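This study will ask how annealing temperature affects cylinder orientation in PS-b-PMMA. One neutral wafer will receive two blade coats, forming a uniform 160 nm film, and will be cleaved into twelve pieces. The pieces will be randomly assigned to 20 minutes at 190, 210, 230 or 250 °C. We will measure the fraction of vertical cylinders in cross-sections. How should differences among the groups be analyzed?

The natural first choice is to compare vertical fraction directly across temperatures, and that is correct here. Coat count would confound the comparison if once-coated and twice-coated films were mixed, since they orient differently even at equal thickness after long annealing. All twelve pieces, however, share one coating history.

We will average the images within each piece, treat pieces as replicates, and plot each temperature's mean with its confidence interval. We will attribute differences beyond replicate scatter in this twice-coated film to annealing temperature.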